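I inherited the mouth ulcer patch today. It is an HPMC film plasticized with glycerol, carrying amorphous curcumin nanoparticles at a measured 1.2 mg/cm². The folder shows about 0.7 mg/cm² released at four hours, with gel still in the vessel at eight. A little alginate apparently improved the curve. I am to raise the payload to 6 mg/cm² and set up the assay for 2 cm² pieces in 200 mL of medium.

My instinct is that five times the drug must give at least the same 0.7 mg/cm². I can't assume that. This gel outlasts the test, and amorphous particles may dissolve inside it faster than drug escapes, leaving it to precipitate. The released mass itself could drop.

I'll therefore set up for a few percent. Taking 3% as a planning figure, 6 mg/cm² × 2 cm² × 0.03 ÷ 200 mL gives 1.8 µg/mL. Early samples will be weaker, so I need standards well below that and hardly any dilution.

The old film goes in the same run. I'll compare full curves in percent and mg/cm², time complete disintegration, and confirm that the medium can dissolve the full 60 µg/mL.

The alginate is tempting, but a benefit at low loading is unlikely to carry over, and replacing glycerol is no better a bet. My fallback is a matrix that breaks up sooner, so I'll order hydroxypropyl starch now. Precipitation is only an inference, so I'll save the spent films for drug assay and X-ray diffraction.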